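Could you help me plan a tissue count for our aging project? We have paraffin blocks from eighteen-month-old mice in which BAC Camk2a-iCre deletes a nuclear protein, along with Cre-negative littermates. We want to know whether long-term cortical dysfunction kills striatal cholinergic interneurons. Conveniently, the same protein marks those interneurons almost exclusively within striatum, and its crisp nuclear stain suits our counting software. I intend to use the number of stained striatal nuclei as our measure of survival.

A quick count could report massive interneuron death in animals that have lost none. Your driver recombines in approximately 80% of striatal cholinergic interneurons as well as in projection neurons, so it deletes your survival marker in the cells you want to count. Efficient deletion alone should lower the count by about 80–90%. I would proceed this way.

1. Verify the line in the breeding records, since these expectations do not automatically apply to other Camk2a drivers.
2. Double-label control sections for the protein and choline acetyltransferase (ChAT). Determine what proportion of positive nuclei belong to ChAT cells, and call it f. Check also how many ChAT cells express the protein at this age.
3. Breed the driver to a Cre reporter and determine the proportion of ChAT cells labeled, called r. Use 0.8 provisionally. That value comes from sparse evidence in young rostral dorsal striatum. Deletion persists, but its extent in old mice needs checking.
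4. Work out the fraction of nuclei expected to remain with no death at all, 1 − f × r. With f close to 1, this is about one fifth, assuming that the protein has cleared and other expressing cells escape.
5. Measure stained nuclei per square millimeter at matched levels in both groups. A result below the estimate does not prove death, since your allele may recombine more readily than the reporter.
6. Answer the survival question with a separate ChAT count. This is the step that matters most. Preserved density means that the neurons are alive without the protein, while a decline could reflect either death or reduced ChAT expression.

Even a real decline would not establish a cortical cause, because the interneurons may need the gene themselves. To test that cause, delete the gene with viral Cre confined to cortex and repeat the ChAT count.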